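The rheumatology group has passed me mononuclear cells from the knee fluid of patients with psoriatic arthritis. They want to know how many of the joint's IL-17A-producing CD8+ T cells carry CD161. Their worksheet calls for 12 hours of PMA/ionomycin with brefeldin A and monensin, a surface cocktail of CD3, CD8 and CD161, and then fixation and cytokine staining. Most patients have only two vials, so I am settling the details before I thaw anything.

Where will CD161 be by the time I stain? After that much activation, a good deal will have left the surface, apparently by moving inside the cell. Following the worksheet would put some true positives in my negative gate and make their share of IL-17A producers too small.

I'll therefore hold that antibody back. After the viability dye, CD3 and CD8, I'll fix and permeabilize with a Foxp3 buffer set and block Fc receptors. Clone DX12 still recognizes CD161 after this treatment, so it goes in with anti-IL-17A for 30 minutes at 4°C, followed by two washes, all in permeabilization buffer. Gating against a permeabilized fluorescence-minus-one tube, I'll divide CD161+ IL-17A+ CD8+ events by all IL-17A+ CD8+ events and label the result as surface plus intracellular CD161.

The evidence for recovery is slim, and joint cells may behave differently. I'll use a few plentiful samples to try both staining orders, with and without stimulation. The resting tubes should roughly agree, and the later stain should bring the stimulated CD161+ frequency nearer its resting value.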